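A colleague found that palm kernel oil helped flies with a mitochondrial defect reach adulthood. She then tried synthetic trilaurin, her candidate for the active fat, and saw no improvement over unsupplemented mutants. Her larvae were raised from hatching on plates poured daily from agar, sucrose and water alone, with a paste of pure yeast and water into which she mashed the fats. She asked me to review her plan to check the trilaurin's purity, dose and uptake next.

Calling trilaurin inactive now would confuse one failed preparation with a useless compound. A failure like this can arise when food contains nipagin, a preservative that can harm mitochondria and mask a purified supplement's benefit even while the natural oil rescues. That would call for testing mutants and healthy flies with and without it. Her plates and paste contain no preservative, however, so there is nothing to remove. Her plan is right. She should verify purity, try several doses and measure uptake, then test combinations of fats if needed.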